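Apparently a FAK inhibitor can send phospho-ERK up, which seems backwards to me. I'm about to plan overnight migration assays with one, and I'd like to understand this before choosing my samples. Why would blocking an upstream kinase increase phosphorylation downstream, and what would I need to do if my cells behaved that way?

The rise is real with 10 µM PF-573228 in subconfluent Caco-2 cells in serum, but its cause is unsettled. Inhibition might release negative feedback on ERK, or the drug might hit a second target. Other labs find decreases or no change in some systems, so I first need my own cells' direction.

I'll blot phosphorylated and total FAK and ERK at one hour and the endpoint, under assay conditions with time-matched vehicle. Lower FAK-pY397 will establish inhibition. If phospho-ERK climbs, I'll try several doses and an unrelated FAK inhibitor before crediting FAK.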